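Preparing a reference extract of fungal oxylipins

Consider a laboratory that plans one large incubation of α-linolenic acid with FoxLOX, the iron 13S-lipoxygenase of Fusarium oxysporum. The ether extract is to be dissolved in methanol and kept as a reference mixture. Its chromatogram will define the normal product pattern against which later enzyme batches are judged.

Split a fresh extract before storing any in methanol. Run one portion immediately by LC/MS, excluding methanol from preparation and eluent. Keep two others equally cold, one in methanol and one in dry acetonitrile, and inspect them after minutes and after several days at m/z 323 (free acids, negative mode).

This matters because methanol-handled extracts of this reaction contain a 1:1 pair of 9-methoxy-16-hydroxy trienes, which a stored reference would present as normal products. If the pair arises in methanol alone, abandon that solvent and begin with freshly prepared references.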